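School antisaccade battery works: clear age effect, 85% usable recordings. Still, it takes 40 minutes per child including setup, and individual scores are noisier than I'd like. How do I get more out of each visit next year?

I'd spend less of the visit on setup and secondary tasks, and more on antisaccade trials in one condition, since trial count usually limits individual scores. At a 40% error rate, the standard error is about 8 points with 40 valid trials and 5 with 100.

Use this year's data to choose the cuts. Calculate split-half reliability within age bands, so the age effect doesn't flatter it, and see when errors and data loss start climbing. Drop conditions that add little, but keep the stimulus settings so the years remain comparable.

Aim for 25 minutes, with 20 prosaccades, about 10 practice antisaccades with feedback, then four blocks of 25 with short breaks and a sticker after each. Have children point to where they should look first, which separates misunderstanding from failed inhibition.

Time a few setups to find the delays. Explaining the task to the whole class, leaving the tracker assembled and having a helper fetch the next child usually save the most. An adjustable chair and footrest also cut fidgeting and recalibration.

If the youngest fade early, two short sittings will serve you better than one long one. Your 85% usable is respectable for schools, so I wouldn't chase that.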